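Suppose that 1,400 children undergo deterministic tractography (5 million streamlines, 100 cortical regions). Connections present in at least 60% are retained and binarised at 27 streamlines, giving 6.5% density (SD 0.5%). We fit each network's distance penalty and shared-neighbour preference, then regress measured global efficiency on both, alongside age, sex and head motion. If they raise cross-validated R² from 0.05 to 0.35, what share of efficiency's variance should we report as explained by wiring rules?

No share can yet be credited to wiring rules. You can report that the two fitted parameters add 30 percentage points of cross-validated variance explained beyond age, sex and motion, but that gain is unadjusted for how many connections each child has.

With 100 regions there are 4,950 possible connections, so the average child has about 320, with an SD of about 25. Children one SD either side of the mean therefore have roughly 297 and 347. In networks this sparse, with only six or seven connections per region, extra edges shorten many paths and can attach otherwise isolated regions. That spread could account for much of the variation in efficiency, especially as the 60% filter confines everyone to the same pool of connections.

The fitted parameters can carry the same information. A child with more connections above 27 streamlines will tend to have more marginal, often longer, ones and different clustering, which shifts the fitted distance penalty and neighbour preference. Cross-validation offers no protection, because the same dependence is present in the held-out children.

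Add connection count to the baseline model, then measure how much the two parameters improve cross-validated R². As a check, keep the same number of strongest connections in every child, refit the parameters and recalculate efficiency. Report the gain that survives as variance associated with the wiring parameters independently of density. It could be far below 30 points.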